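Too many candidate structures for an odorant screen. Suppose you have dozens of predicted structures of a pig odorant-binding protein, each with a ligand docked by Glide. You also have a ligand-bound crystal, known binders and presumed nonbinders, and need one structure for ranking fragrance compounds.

Most people would keep only crystal-like poses. Yet in ligand-refined β2-adrenergic and A2A receptors screened with ICM, some such models trail the crystal while some differently posed models surpass it. Should that carry over, you risk discarding your best structure.

Cluster candidates by residue contacts. Screen the crystal, several matching models and equally many nonmatching cluster leaders. Choose group winners on half your compounds and compare on the rest, bootstrapping for noise. Take the crystal if it wins. Otherwise, retain the pose requirement unless a nonmatching model wins beyond noise. Then drop it and start with cluster leaders.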